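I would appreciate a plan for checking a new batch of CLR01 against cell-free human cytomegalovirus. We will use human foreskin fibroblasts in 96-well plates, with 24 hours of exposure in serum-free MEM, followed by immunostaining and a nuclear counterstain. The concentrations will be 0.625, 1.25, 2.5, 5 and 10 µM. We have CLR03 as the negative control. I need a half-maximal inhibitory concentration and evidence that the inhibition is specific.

Most people would start by putting CLR03 beside CLR01 at every concentration, and for your experiment that is correct. The arrangement runs into trouble above about 17 µM, where CLR03 lowers the metabolic viability of serum-free fibroblasts within a day even though CLR01 is still tolerated. Your highest dose is 10 µM, and your cells, medium and timing are the ones for which that limit is known. Both compounds are tolerated across your series.

1. Prepare twofold dilutions of each compound to give final concentrations from 10 down to 0.625 µM. Keep the amount of vehicle equal throughout.

2. Assign replicate wells to all five pairs. Include infected vehicle wells to define full infection and uninfected wells to define staining background.

3. Treat both series identically, with the same virus input and timing. Keep the medium serum-free as planned, since CLR01 loses its antiviral activity in 20% fetal calf serum.

4. Dose a parallel plate under the same conditions and read MTT at 24 hours. This is the ordinary viability measurement that belongs with an antiviral curve.

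5. Fix and stain the assay plate, then count total nuclei and infected cells. As routine quality control, confirm that the CLR03 wells look like vehicle in MTT, cell number and infection.

6. Express infection as a percentage of vehicle and fit the CLR01 curve, repeating the experiment on separate days. CLR01 can halve infection at about 2 µM, so your doses should bracket the midpoint.

7. Compare CLR01 with CLR03 at each concentration. Inhibition by the tweezer, with its partner staying at the vehicle level, supports specificity.

You need no preliminary tolerance study and no shortened control series. Go ahead with all five matched pairs, and use them all in your specificity analysis.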